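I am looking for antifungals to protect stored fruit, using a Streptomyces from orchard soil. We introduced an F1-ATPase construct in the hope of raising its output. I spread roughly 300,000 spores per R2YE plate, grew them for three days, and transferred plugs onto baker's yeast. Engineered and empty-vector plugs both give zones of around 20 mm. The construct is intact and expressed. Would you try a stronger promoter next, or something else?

I would lower the spore count before doing any cloning. At 300,000 per plate, your control may already be making antifungals because of crowding, which probably starves it. An ATP drain would then have little visible effect to add. This explanation has only modest support, and labs have had mixed outcomes, so test it in your isolate as follows.

First, titre both stocks and dilute them to 10⁴ viable spores per mL. Spreading 100 µL gives the 1,000 per plate that I would use for the main comparison. Resist adding more to fill the gaps. Set up 10,000 and 100,000 per plate as well. If density is responsible, the control's zones should shrink more than the engineered strain's as the count falls.

Use 20 mL of R2YE in every 9 cm dish so that the food supply is constant. Make it without added phosphate, which leaves about 1 mM. Phosphate is a poor way to restrain the control, because 5 mM can shut down both strains.

Keep the plates at 28 °C and take plugs with matching coverage at 48, 72 and 96 hours. Grow a parallel set on cellophane, then dry and weigh the mycelium. The ATPase may increase growth, which could account for part of a larger zone.

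Settle on a count and time at which both strains grow consistently but the control hardly inhibits the yeast, and confirm that comparison in a fresh experiment. Should the control stay strong, go sparser or earlier.

For the size of the gain, assay diluted extracts to find b, the millimetres gained per tenfold concentration. A zone difference Δd then means roughly 10^(Δd/b) times as much antifungal, if the active compounds are alike.

Finally, before giving up on this construct, compare mycelium and agar extracts on the same LC-MS. Even your present plates could differ chemically.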